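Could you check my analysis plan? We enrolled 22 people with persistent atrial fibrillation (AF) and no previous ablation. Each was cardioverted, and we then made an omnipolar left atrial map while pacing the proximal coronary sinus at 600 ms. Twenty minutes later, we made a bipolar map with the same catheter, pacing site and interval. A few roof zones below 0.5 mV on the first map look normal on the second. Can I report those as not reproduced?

The natural first move is to overlay the two maps and count the matching zones, and here that is right.

A slow-paced reference misleads when the original zones were recorded during AF. Some tissue loses voltage only at rapid rates, so it looks normal at 600 ms, and a further map at 250 ms is needed to reveal it. Your patients have a diagnosis of AF, but both of your maps were recorded at 600 ms from one pacing site. A change of rate cannot explain the disagreement, and your question needs no fast map.

Confirm that sampling density is similar, pair points within 3 mm along the surface, and use the 0.5 mV cutoff on both maps. Divide the number of matched zones by the number on the first map, and see whether that fraction holds as you vary the overlap required. Inspect the roof points for poor contact or map shift. Then report the unmatched zones as not reproduced, stating that the result applies to pacing at 600 ms.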